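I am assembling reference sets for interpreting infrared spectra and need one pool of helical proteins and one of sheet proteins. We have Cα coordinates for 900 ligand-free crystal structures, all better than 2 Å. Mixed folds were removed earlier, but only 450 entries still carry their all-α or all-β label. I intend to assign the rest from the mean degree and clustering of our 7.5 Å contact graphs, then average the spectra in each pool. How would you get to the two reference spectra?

Settle the assignments first. At 7.5 Å the classes overlap heavily, so each pool would contain the wrong proteins and your two spectra would look too alike. You can keep both descriptors if you change the contact distance.

1. Regenerate the labelled graphs at distances spanning 5.0–8.5 Å, closely spaced from 5 to 6 Å, preserving backbone links. The best should lie near 5.5 Å, where helices seem to keep triangles that sheets lack. Going down to 5.0 Å strips them from both.
2. Calculate mean degree as 2 × links/residues. For clustering, take the fraction of each residue's neighbour pairs that are themselves linked, and average over the protein.
3. Fit a two-predictor logistic model per distance. Let training families decide the distance, and note how far it can shift before performance drops.
4. Check both class accuracies on withheld families. This is your guide to pool contamination, as accuracy on the tuning data will flatter you.
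5. Label the remaining entries at that distance, inspect borderline structures by eye, and then average the consistently normalised spectra within each pool.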